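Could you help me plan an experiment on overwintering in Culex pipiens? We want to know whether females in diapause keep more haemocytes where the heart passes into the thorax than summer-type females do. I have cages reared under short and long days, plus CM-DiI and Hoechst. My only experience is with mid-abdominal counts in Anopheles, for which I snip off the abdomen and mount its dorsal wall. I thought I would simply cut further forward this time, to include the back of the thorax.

Cutting there would slice through flight muscle. Injured fibres incorporate CM-DiI and become bright enough to obscure the very cells you want, so plan to score whole females.

Deliver about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS through a fine puncture well clear of the junction. Give the living insects 20 minutes at 27°C, then immobilise them on ice. Hold each on a slide with its back facing the objective and its wings spread, without flattening the thorax. Count at once through the cuticle, between landmarks chosen in advance.

I expect the same muscle staining in Culex, but cannot tell you its extent. Begin with a pilot in which you score females whole, dissect them and score the same area again. Subtract the second count from the first for each individual, and look for newly labelled fibres.

Also compare visibility between your rearing groups. Diapausing females store extra fat, and differences in background or pigmentation could affect detection, especially of deep cells. Then use the intact preparation for both groups.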